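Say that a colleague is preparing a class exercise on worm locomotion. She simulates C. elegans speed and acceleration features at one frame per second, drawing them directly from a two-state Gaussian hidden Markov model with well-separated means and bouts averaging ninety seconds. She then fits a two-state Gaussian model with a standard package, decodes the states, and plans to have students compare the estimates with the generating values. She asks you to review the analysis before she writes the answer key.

Her analysis is appropriate, and she should keep it.

There is a setting in which a reviewer should object to Gaussian emissions. On centroid tracks recorded from living C. elegans at one frame per second, lab experience leads us to expect states lasting only seconds. For those recordings one would use Student's t emissions, with pooled covariance and a fixed switching penalty as a workable setup, and look at the video where states change.

Her features, however, are drawn directly from a Gaussian hidden Markov model. The model she fits has the same emission family and the same number of states as the one that made the data, so it is correct by construction. The worm labels and the frame rate do not alter that. Replacing her emissions with t would introduce a mismatch into an exercise about recovering known parameters.

She can write the answer key from the ordinary fit. It should pair the fitted and generating states by mean speed, then list their means, covariances and mean bout durations, calculating each duration as one second divided by the per-frame probability of leaving that state.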